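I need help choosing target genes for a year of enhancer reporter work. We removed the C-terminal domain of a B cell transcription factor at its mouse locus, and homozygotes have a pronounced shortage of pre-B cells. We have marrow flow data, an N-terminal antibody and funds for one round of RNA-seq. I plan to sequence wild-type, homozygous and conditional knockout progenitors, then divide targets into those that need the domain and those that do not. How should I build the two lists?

Establish which mutant has normal protein dosage before spending the sequencing budget. Losing a regulatory domain can leave cells with two to three times the usual amount of factor. That excess may hold a domain-dependent gene near normal expression and put it on the wrong list. Your pre-B cell shortage does not rule this out.

1. Start breeding with a germline null allele today. Mating deletion heterozygotes (Δ/+) to +/− mice yields Δ/−, +/−, Δ/+ and +/+ in equal expected proportions. Continue the Δ/+ intercross for Δ/Δ, and keep your conditional knockout.

2. Confirm that your antibody's epitope is retained, then use it for intracellular flow on progenitors of the same stage. Enter the geometric means into R = (mutant − null)/(wild type − null).

3. Make the mutant with R closest to one your principal sequencing group against +/+. If Δ/Δ is around two or higher, that will probably be Δ/−. If the excess is small, Δ/− may fall below normal, so include +/− as its dosage control. Unchanged protein means your original groups are adequate.

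4. Examine marrow from both mutants. Compensation is supported if Δ/− has less protein and a deeper block while +/− looks almost normal. Should Δ/− still overexpress, treat apparent domain independence as provisional.

5. Sort without markers controlled by the factor, and check global profiles for earlier arrest in the knockout. Only where stages match should you divide each mutant log fold change by the knockout's, because stage differences can inflate that denominator.

6. Choose dependent candidates from genes that change reliably in the dosage-matched mutant and in the same direction in the knockout. Keep knockout-only genes separate. They may reflect retained function or stage, so verify them in stage-matched cells before calling them independent.

This approach draws on one factor, for which lost self-repression was inferred. Finding elevated mRNA alongside elevated protein would suggest similar feedback in yours.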